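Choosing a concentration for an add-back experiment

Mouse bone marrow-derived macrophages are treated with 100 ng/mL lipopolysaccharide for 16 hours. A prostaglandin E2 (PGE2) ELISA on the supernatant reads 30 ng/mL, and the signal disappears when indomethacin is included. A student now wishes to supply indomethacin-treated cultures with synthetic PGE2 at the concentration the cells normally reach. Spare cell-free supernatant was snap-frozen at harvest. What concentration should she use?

She should take the dose from liquid chromatography with tandem mass spectrometry (LC-MS/MS). The ELISA tracks overall prostaglandin output but can exaggerate PGE2 itself, probably because related cyclooxygenase products also bind the antibody. Indomethacin eliminates all of these together and therefore cannot tell them apart.

Each 1 mL sample first receives a known 2–3 ng of deuterated PGE2-d4 to compensate for losses. It is extracted successively with acidified isopropanol and hexane, hexane alone, and chloroform and methanol. The pooled organic layers are dried and reconstituted in 100 µL methanol. After C18 separation, PGE2 is detected in negative mode at m/z 351.2→271.1 and PGE2-d4 at 355.2→275.1. Authentic standards must confirm separation from PGD2, which shares the PGE2 transition. A calibration curve converts the area ratio to nanograms, and the dose in nM is 2.84 × nanograms ÷ original milliliters.

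The two assays do not disagree in every laboratory, so she should compare them on matched aliquots. Lacking LC-MS/MS, she should regard 30 ng/mL as a probable upper estimate and titrate down in threefold steps to about 0.3 ng/mL.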